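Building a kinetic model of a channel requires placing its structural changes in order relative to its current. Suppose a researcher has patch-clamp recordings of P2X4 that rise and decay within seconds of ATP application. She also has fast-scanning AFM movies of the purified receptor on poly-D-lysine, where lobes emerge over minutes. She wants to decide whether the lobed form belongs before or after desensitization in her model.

Rates measured by AFM belong to the protein and its support together. Polylysine can apparently delay P2X4 rearrangement from seconds to minutes, so these movies cannot establish that lobes follow desensitization.

Before modeling, repeat the imaging on bare mica pretreated for 30 minutes with 1 M KCl and rinsed. Photolyze 200 µM caged ATP while scanning. Accept particle movement, and recover detail by aligning and averaging roughly ten receptors at matched times. The cause of the delay remains uncertain, so check the new timing in a supported bilayer before ordering the states.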